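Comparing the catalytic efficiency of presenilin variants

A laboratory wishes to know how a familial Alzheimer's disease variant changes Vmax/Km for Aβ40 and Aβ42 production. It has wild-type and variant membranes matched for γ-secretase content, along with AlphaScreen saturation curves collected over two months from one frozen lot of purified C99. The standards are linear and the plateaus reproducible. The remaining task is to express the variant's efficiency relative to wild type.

Vmax/Km is the initial slope of the saturation curve, so the comparison depends on the measurements most vulnerable to substrate storage. Frozen C99, especially after a week at −80°C, can support high maximal activity while giving scattered, lagging or stepped signals at low concentrations. Aggregates of Aβ, perhaps containing C99, probably connect donor and acceptor beads and inflate weak signals. Neither good plateaus nor linear synthetic standards exclude this. The curves should be collected again, with the first and fifth steps given priority.

1. Purify C99 for each run. Begin wild-type and variant reactions together, immediately after elution, neutralization and quantification.
2. During purification, solubilize the membranes in newly made 1% CHAPSO, dilute them, and preincubate for two to three hours at 37°C. Use 0.25% CHAPSO in the assay.
3. Select the incubation from a time course, allowing for lags of about 10 minutes for Aβ40 and 30 for Aβ42. Read promptly, as aggregation increases with time.
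4. Dilute samples to below 5 nM C99, which otherwise competes for the N-terminal antibody, and match the standards. If Aβ falls beneath the linear range of roughly 0.25–20 nM, dilute less and calibrate at that C99 concentration.
5. Serially dilute real reactions, concentrating on those with little substrate. Calculated concentration multiplied by dilution factor must be constant within replicate error. If no range qualifies, start again with new C99.
6. Fit validated rates to v = Vmax[S]/(Km + [S]). Report a separate apparent Km for each product, because the Aβ40 share declines as substrate rises. For each product, divide the variant's Vmax/Km by the wild-type value.

The storage effect has been described only qualitatively, by one laboratory. Its influence on Km is unknown in size and direction, and storage for under a week is not proven safe. Frozen material may serve for activity checks at saturation, but it should pass the dilution test before being relied upon.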